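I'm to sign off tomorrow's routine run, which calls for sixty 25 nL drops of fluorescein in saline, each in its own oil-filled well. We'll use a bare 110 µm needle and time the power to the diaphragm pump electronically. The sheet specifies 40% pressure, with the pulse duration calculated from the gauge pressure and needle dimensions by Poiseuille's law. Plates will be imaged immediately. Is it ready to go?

Drops merging would be most people's first concern, but separate wells rule that out.

The weak point is that a steady-state rule is being applied to something that has barely started. When a source needs time to rise and nothing flows below a certain level, much of a brief command produces no output. Softening the drive tends to lengthen that dead period and make it less consistent.

In our rig the motor must spin up and pressurise the tubing until it beats the capillary threshold, 2γ/R. The needle probably never reaches the gauge value during a short pulse, although that explanation hasn't been tested directly. I expect the calculated pulse to deliver too little, or nothing. If we lengthened it until every shot worked, we'd probably land at 45–50 nL, and wells labelled 25 nL would hold nearly double.

So the sheet needs changing. With this kind of pump and needle, repeatable drops near 25 nL call for maximum pressure and 10 ms or less, with no restrictor. Before the run, I'll fire five shots at full pressure and 10 ms, photograph them beside a scale, and convert diameters with V = πd³/6. I'll repeat at durations 1–2 ms shorter each time, stopping when shots fail or the spread widens sharply. From the stable settings I'll take the one closest to 363 µm. I'll sign once a fresh set confirms that size, with a volume standard deviation around 15%.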